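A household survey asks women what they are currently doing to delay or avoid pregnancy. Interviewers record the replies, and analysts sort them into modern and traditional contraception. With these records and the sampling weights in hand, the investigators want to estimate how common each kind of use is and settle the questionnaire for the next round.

An open question captures only use that is volunteered. Therefore, ask everyone about each unmentioned method by name.

Let M, T and C be the weighted shares reporting modern methods only, traditional only and both. Modern prevalence is M + C, so prompting adds ΔM + ΔC. This can be substantial, since even implant and injectable reports sometimes double.

Counting every method, traditional use gains ΔT + ΔC, which modern gains can rival. Most-effective-method coding assigns C to modern use, leaving only ΔT, so expect modern gains to lead. Evidence is mixed, so measure these changes locally.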